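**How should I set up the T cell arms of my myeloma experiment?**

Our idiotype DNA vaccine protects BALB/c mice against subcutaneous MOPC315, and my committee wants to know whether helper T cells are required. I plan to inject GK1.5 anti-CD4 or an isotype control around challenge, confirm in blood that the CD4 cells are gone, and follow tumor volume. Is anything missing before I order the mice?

**Best answer**

Tumor volume reflects everything the antibody hits, including the tumor itself. MOPC315 reportedly expresses CD4 despite its plasma cell origin, so anti-CD4 may slow it and conceal lost protection. Neither of your controls excludes this.

The evidence is thin, so first stain your challenge stock and tumor from untreated mice with GK1.5, gating out host lymphocytes. If both are negative, proceed. If either is positive, transfer negatively selected T cells from vaccinated donors, with or without the CD4 subset, into naive mice before challenge. The tumor then never meets the antibody.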